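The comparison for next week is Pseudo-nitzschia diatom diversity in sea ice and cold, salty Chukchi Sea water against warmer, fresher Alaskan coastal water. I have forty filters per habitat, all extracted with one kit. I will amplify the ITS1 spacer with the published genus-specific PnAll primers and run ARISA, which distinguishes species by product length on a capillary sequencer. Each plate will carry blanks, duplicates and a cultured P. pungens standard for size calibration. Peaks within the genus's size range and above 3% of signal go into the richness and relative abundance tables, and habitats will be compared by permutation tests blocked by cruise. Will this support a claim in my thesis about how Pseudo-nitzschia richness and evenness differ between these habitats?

Using one extraction kit keeps handling consistent, although ice samples can carry polysaccharides that inhibit PCR. Moderate inhibition should mostly reduce total signal, and proportions would largely survive that. Ribosomal copy number varies between species, so evenness will describe amplicons rather than cells, which is acceptable if stated. The 3% cutoff similarly restricts richness to the common types, and it does so under the same rule in both habitats.

The primers concern me more, because they will amplify anything with sufficiently similar binding sites. Being genus-specific means excluding the organisms they were checked against. Fragilariopsis is a very close relative of Pseudo-nitzschia and is often abundant in sea ice and cold polar water, where other related diatoms such as Nitzschia also thrive. Close relatives are the likeliest to share primer sites and to give products of similar length. ARISA sees only length, so such a product within the accepted range would be recorded as Pseudo-nitzschia.

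Would that cancel out between habitats? Probably not, since those relatives should be commoner in the cold samples. Extra peaks would inflate richness there, while one dominant foreign peak could lower evenness and push real species below 3%. A true species making up 10% of the Pseudo-nitzschia signal falls to 2% if foreign products supply four fifths of the total. Blanks would stay clean, duplicates would agree, and the P. pungens standard would size correctly. The permutation test could then confirm a reproducible difference belonging partly to another genus.

As it stands, I would not rest the thesis claim on these peaks. I cannot be sure the primers cross-amplify, but the risk is substantial and follows your comparison exactly. Run the ARISA, but sequence amplicons from representative samples of each habitat, including ice, to identify every scored peak. Then recalculate the threshold and both diversity measures using only confirmed Pseudo-nitzschia peaks, relying on sequence counts wherever two genera share a length.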